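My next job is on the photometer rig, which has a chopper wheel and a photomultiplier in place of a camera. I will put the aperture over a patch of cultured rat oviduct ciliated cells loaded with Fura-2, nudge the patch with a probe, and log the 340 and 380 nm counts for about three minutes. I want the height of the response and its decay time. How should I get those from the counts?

My instinct is to subtract the starting ratio, but imaging of these cells shows that the ratio can drift when the two signals decline unequally. A photomultiplier doesn't change that arithmetic, so I need to check this rig. A sinking baseline would shrink my peak and shorten my decay.

I'll log an undisturbed patch for the full three minutes, plus a cell-free area for background, and plot counts and ratios with and without subtraction. If that leaves negligible drift, a constant baseline will do. If not, I'll repeat with the shutter mostly closed. Less drift would point to bleaching or light damage.

For whatever remains, my first attempt will be D(t) = a·exp(−bt), fitted to 20 seconds before the nudge. The tail stays out because the cells generally won't have recovered. I'll calculate R(t)·D(0)/D(t) and see how far the results move across the uncertainty in b. Having no separate nonresponders to inspect, I'll use this only if the first 20 seconds of undisturbed patches predict their whole traces.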